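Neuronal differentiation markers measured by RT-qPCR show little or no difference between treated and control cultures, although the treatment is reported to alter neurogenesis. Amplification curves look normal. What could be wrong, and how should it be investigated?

The likeliest problem is that bulk RNA at a single time point is missing the effect. A change confined to a small population gets diluted, and transient markers such as Ascl1 and Neurod1 may peak between harvests. Sample early, middle and late, for example on days 2, 5 and 10, with progenitor, immature and mature markers and at least three independent cultures.

Next, the treatment may not be working in your conditions. Make fresh stock, try threefold higher and lower doses, and confirm that a direct target responds. Match the published cell stage, density and medium, since strong differentiation conditions can leave little room for an increase.

Normalisation can also hide a difference, because Gapdh and Actb may shift during differentiation. Inspect the raw Cq values and use two or three validated references. Normal curves don't prove specificity, so check melt curves, no-RT controls and efficiency, aiming for 90 to 110%.

If you use postnatal mouse hippocampal slices, check the marker too. Bulk Neurod1 can stay flat while granule cell production collapses, possibly because maturing cells keep expressing it in culture. Dcx follows the decline better in untreated slices, but drugs such as anti-inflammatories can make it misleading too, so confirm treatment effects by counting BrdU/Prox1 double-positive cells.

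The quickest way to separate these is to run undifferentiated and differentiated samples on one plate while staining sister cultures for SOX2 and DCX or TUJ1. If the known samples don't separate, troubleshoot the assay or differentiation. If cell counts change but transcripts don't, trust the counts. If neither changes despite a confirmed target response, try an EdU pulse and chase with cleaved caspase-3 staining before concluding there is no effect.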